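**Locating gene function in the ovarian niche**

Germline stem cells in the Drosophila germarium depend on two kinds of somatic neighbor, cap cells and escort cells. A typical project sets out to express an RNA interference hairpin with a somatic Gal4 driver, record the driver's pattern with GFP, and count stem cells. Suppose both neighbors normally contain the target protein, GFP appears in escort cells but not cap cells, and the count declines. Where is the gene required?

Stain for the target protein in knockdown and driver-only ovaries, both before and after any temperature shift. Identify cells independently of Gal4 and compare like with like, using controls that stain distinctly above background. GFP cannot substitute for this step. In the germarium, c587-Gal4 hairpins against piwi or Yb deplete GFP-negative cap cells, and restricting warmth to adulthood still reduces cap cell Piwi. Other drivers and targets may differ, so map each combination. Exclude a cell type only if it matches controls at both times, and assign the decline to one or more of those depleted.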